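# Sorting fungal hypersecretors when germlings look like the parent

In *Trichoderma reesei* carrying a cellulase-promoter-driven surface fluorescent reporter, a glycosylation and protein degradation library can look like its parent as 13-hour germlings. An early screen then makes a library containing hypersecretors seem worthless. Protoplasts made after 72 hours on cellulose can reveal a brighter subpopulation, remaining fluorescent despite wall digestion.

Possibly these pathways affect the reporter only once secretion is heavy. Alternatively, transformants with a restored marker may simply fare better on cellulose than an auxotrophic parent. Where the protoplast signal resides is unknown, so brightness alone does not prove secretion.

## Procedure

If germlings resemble the parent, switch to late protoplasts, allowing about an extra week, including regeneration. The digestion and recovery conditions are a workable recipe rather than an optimized one.

1. Grow fresh pooled spores for 24 hours in minimal medium with 2% glucose. Process a marker-matched parent alongside as the control.
2. Transfer one-tenth volume to minimal medium with 2% microcrystalline cellulose. Shake at 160 rpm for 72 hours.
3. Digest the mycelium at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are abundant. Filter out debris.
4. Sort the brightest protoplasts singly into minimal medium with 2% glucose and 1 M sorbitol. Expect to lose about two-thirds, so collect three times what you need.
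5. Regenerate for 96 hours at 28 °C with gentle shaking, then transfer 10 µL to potato dextrose agar.
6. Assay endoglucanase after five days' induction in flasks with 2% microcrystalline cellulose. Normalize to mycelial protein, because residual cellulose distorts dry weight.

## Where this applies

Evidence for the germling blind spot is limited to a qualitative comparison of one RNAi library in the xyr1-overexpressing strain 1–2/Δpyr4, with DsRed as reporter. Late sorting can also recover improved clones from a metabolism library, but germling failure there shouldn't be assumed. Another background or reporter could change both the timing and the signal left after digestion.

A screen detects only differences present when it samples. In similar systems, profile the library both early and under production conditions before discarding it.

Enrichment over random picking isn't established. Before relying on protoplast sorting routinely, gate for size and compare secretion from about 20 bright and 20 random clones. If library and parent overlap even as protoplasts, try a later harvest, then assay random clones before giving up.

## Choosing a method

Keep germling sorting when its bright clones pass flask assays, as they can with transcription-factor libraries. If only protoplasts separate, sort those and confirm hits in flasks. If clones are few, or brightness fails to predict secretion, assay supernatants directly.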